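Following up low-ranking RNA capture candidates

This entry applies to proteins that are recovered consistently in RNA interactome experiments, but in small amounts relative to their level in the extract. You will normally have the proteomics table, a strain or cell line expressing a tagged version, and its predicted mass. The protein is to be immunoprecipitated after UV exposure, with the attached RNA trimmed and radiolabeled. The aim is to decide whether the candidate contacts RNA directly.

1. Load inputs and 1 M NaCl-washed immunoprecipitates from tagged cells (plus and minus UV), untagged cells and a proven binder. These reveal background and show whether labeling worked.

2. Scan the uncut membrane, then immunoblot it for the tag at short and long exposures. Poor capture can reflect a scarce form that binds well and migrates far from the rest, which inspection at the predicted mass would miss.

3. **Check every radioactive band for a coinciding tag band before calling it contamination.** Require both to be absent from untagged cells. Unmatched label may come from a partner.

4. Examine each matched position without UV. A nonradioactive tag band shows that the shift is not due to crosslinked RNA. A band seen only after UV may be an RNA adduct or crosslinked partner, so run an RNase series.

5. **Rule out cleavage after lysis, above all for faster bands.** A fragment made in the tube can hold most of the label and also appears in the no-UV blot. Test for accumulation in incubated lysate, suppression by protease inhibitors and loss when the tag changes ends.

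6. Calculate (radioactivity − background) / unsaturated tag signal for each species individually. For a form comprising fraction f of recovered protein, a total-protein denominator gives only f times the proper value. Read cellular proportions from the input, because recovery can be selective.

7. Repeat in any mutant or condition that raises capture. A form responsible for binding should increase along with its label.

8. Report a binding subpopulation only when UV-dependent, tag-dependent label matches a minor species that passes step 5. Record blank bands, including the main one, as unconfirmed, since crosslinking and labeling can both be inefficient.

9. Identify the species by denaturing repurification and mass spectrometry. Mobility cannot establish identity, and evidence for such subpopulations is limited. Low affinity, poor crosslinking or nonpolyadenylated targets can also explain weak capture.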